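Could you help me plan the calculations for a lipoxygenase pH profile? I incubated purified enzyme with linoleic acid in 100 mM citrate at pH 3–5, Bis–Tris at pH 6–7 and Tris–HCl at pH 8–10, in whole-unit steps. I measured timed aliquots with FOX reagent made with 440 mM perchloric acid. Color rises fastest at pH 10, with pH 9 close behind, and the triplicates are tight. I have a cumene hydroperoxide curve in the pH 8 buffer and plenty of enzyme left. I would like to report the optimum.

The absorbance that a given amount of hydroperoxide produces in the FOX assay depends on the buffer and pH it arrives in, even when the reagent's acid is in large excess. Expect about twice as much signal in Tris at pH 10 as at pH 8. Your present curve would credit that extra color to the enzyme, so your top two conditions could easily change places. Triplicates and time courses carry the same bias and cannot expose it.

I would rerun the profile as follows.

1. Make eight standard series, one for every buffer at every pH, each including a blank. Use the reaction buffers themselves at 100 mM, and span 0–100 µM cumene hydroperoxide. This step matters most.
2. Freshly prepare 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
3. Run the reactions with a no-enzyme control for each condition.
4. Combine 30 µL of each aliquot, control or standard with 150 µL of reagent. Leave for 15 minutes at room temperature and measure at 570 nm.
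5. Fit eight separate lines, omitting points where the response bends. Dilute any sample above that range in its own buffer.
6. Calculate concentration as (sample absorbance − control absorbance) / slope for that buffer and pH, allowing for dilution.
7. Plot concentration against time, take the initial rates, and only then locate the optimum.

For absolute rates, measure linoleic hydroperoxide and cumene standards together and multiply your values by (cumene slope / product slope). Otherwise, expect to read about a fifth low.

The buffer effect has no settled explanation, and the evidence is thin and confined to cumene hydroperoxide. Rely on your own slopes, and confirm that a known concentration of your actual product reads correctly in all eight solutions.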